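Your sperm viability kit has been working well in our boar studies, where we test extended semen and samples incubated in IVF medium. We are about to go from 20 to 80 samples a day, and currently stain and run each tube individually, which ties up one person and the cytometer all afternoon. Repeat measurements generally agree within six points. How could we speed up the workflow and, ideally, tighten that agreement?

I'd move to staggered batches in 96-well plates, with the same interval between staining and reading for every sample. That cuts handling and should improve agreement, since timing and sampling are common sources of scatter. Without a plate loader, use the same schedule with racks of tubes and a repeating pipette.

Assuming yours is the SYBR-14/PI kit, I'd start here:

- Prepare a fresh master mix in HEPES-buffered saline with 0.1% BSA and keep it dark. Use your established concentrations, typically 100 nM SYBR-14 and 12 µM PI.
- Invert each sample gently just before pipetting, because sperm settle quickly. Aim for 1 to 2 million cells/ml in 200 µl per well.
- Stain eight wells at once with a multichannel pipette and incubate for ten minutes at 37°C. Start subsequent columns at intervals matching their reading time.
- Mix before acquisition and collect 10,000 sperm at under about 1,000 events per second, using saved gates and batch analysis.
- Read IVF samples promptly at their scheduled time points, since they deteriorate and agglutinate. Extended semen can wait unstained at 17°C.

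At 30 to 45 seconds per well, 80 samples need 40 to 60 minutes of acquisition, or twice that in duplicate.

To find the source of your six points, stain five aliquots of one sample separately and read each twice. Counting error is only about half a point. Differences between aliquots suggest mixing or pipetting, a steady decline suggests timing or temperature, and erratic rereads suggest clumps or fluidics. Do this for both sample types. Agreement within about three points is a reasonable target.

Check a few IVF samples against total motility too. Motile sperm preferentially agglutinate and get gated out, so even repeatable readings can be too low. If viability falls well below motility and you see clumps, try a fixable viability dye, fix in 2% paraformaldehyde, then wash and disperse with 1% Triton X-100 followed by Accumax. Validate this for boar against microscope counts.

Before switching to plates, compare 20 samples by both methods, including a 50:50 mix of untreated and freeze-killed sperm. Then run a freshly stained reference at the start and end of each plate to catch drift. If IVF samples do worse in plates, keep those in batched tubes.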